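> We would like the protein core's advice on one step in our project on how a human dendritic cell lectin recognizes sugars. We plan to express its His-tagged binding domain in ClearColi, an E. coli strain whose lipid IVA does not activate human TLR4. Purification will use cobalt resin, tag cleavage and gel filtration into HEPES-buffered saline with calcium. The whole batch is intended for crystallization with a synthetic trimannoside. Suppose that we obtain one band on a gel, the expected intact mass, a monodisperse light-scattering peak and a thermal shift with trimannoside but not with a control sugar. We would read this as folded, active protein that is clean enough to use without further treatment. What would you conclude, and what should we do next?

Your reading depends mostly on nothing important having come along unseen, so let's suppose something did. A protein gel and a denaturing intact mass could both miss noncovalently bound lipid, and ClearColi still makes plenty of lipid IVA. Could the lectin have carried that through the purification, leaving its binding site blocked or the sample heterogeneous?

The most plausible way for a mannose-binding lectin to pick up bacterial lipopolysaccharide is through the sugars of its core or O-antigen. But lipid IVA, as a matter of known structure, has neither, and its acylated, phosphorylated glucosamines are a poor match for a calcium-dependent mannose site. It might stick hydrophobically instead, though substantial amounts would tend to give large or mixed species, and your light scattering is monodisperse. A small host sugar could occupy the site, but such binding is usually weak and unlikely to outlast column washing and gel filtration. Besides, the trimannoside shift suggests that sites are available.

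Could that shift be misleading? Sugars can stabilize proteins nonspecifically, but your control sugar argues against that. The shift doesn't prove that every molecule is active, and these domains usually have disulfides that can mispair in E. coli. Still, a large misfolded fraction would probably show up as aggregates or a poor melting transition, and nothing you describe points that way. Calcium, the other likely requirement for binding, is already in the buffer.

That leaves traces of lipid IVA, which may well be there. They could matter in a cell assay, because lipid IVA is known to stimulate mouse TLR4 and antagonize the human receptor. But your whole batch is going into crystallization drops, where neither activity has any bearing, and a removal step would cost protein for no clear gain.

So the contamination account is much the weaker one. I'm quite confident that you have folded, binding-competent protein that is clean enough, although that never guarantees crystals. Concentrate it, add the trimannoside and set up your screens without further treatment.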